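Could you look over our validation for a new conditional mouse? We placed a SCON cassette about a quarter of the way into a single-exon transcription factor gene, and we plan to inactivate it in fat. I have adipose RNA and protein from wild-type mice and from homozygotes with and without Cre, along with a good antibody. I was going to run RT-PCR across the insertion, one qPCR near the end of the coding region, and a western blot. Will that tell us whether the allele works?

Yes, that plan suits this gene. Extra junction assays are needed when an artificial intron sits in an internal exon. There its donor can join the next native exon, dropping the rest of the host exon from some transcripts before Cre and potentially all afterwards, while a distant qPCR still counts them. That event needs a downstream acceptor. Your gene has only one exon, so it is not expected, and you can proceed.

Treat the RNA with DNase and include reactions without reverse transcriptase, since genomic DNA will also amplify. Across the insertion, expect the wild-type length before Cre and a product 55 bases longer afterwards. An extra 189 bases before Cre would indicate unspliced cassette. Sequence the products.

Use your qPCR to compare Cre-negative homozygotes with wild type, reporting 100 × 2^(−ΔΔCt). Judge the knockout by the blot, because an intronless message can persist despite premature stops.

Labs have had mixed results with artificial introns, so confirm normal protein levels in your Cre-negative mice before using them as controls.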